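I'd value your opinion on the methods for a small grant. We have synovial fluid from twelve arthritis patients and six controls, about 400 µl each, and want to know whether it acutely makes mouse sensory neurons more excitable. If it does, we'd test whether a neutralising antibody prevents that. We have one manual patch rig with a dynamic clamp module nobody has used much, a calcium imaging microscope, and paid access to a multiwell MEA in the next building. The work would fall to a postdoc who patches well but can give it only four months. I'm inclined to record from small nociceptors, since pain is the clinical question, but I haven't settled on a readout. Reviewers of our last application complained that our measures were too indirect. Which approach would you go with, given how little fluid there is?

I'd use manual current clamp on small nociceptors, with change in rheobase and spike count as joint outcomes, since firing can change without rheobase moving. It measures excitability directly, answers your reviewers and suits your postdoc.

Fluid is manageable with local application. At a 1:10 dilution, each sample gives 4 ml, and a small-bore outlet delivering 50 µl per minute for three minutes uses only 15 µl of neat fluid per cell. Eight cells per donor would take 120 µl, leaving enough for dead volume and antibody work. Spin the samples, freeze single-use aliquots, and check the diluted pH and osmolality. Pilot the dilution first, since viscosity can disturb flow and seals.

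Record before and during application, one cell per coverslip, with vehicle controls and an inflammatory mediator positive control. Blind the samples, spread each across cultures, and treat the donor as the replicate. With twelve versus six, you can only expect to detect large differences. Allow two weeks for piloting, eight for roughly 145 cells, and the remainder for preincubating active samples with neutralising antibody versus isotype control.

If the pilot shift is too small to test an antibody against, try dynamic clamp, measuring the absolute fall in the minimum virtual sodium conductance needed for repetitive firing at each condition's own rheobase. For that readout, use medium to large neurons, as small ones start near their tipping point and have little room to shift. This may not carry over to mouse cells or synovial fluid, so check both sizes first.

Calcium imaging is the fallback if few cells respond or seals fail, though it invites the same criticism. The MEA is better for prolonged exposure, but cultured sensory neurons are often quiet and optimisation would consume fluid.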